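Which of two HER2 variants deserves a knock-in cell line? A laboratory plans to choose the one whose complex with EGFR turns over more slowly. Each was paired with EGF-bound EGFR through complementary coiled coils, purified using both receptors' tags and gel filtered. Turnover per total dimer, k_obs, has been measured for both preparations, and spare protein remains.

Such preparations can still be about half EGFR homodimer, so differing composition could reverse the ranking. With only these two dimers and heterodimer fraction f, the EGFR:HER2 ratio is R = (2 − f)/f. Hence f = 2/(R + 1).

Independent contributions add, so subtracting the homodimer's share gives k_AB = [k_obs − (1 − f) × k_AA]/f.

Measure each pool's R by quantitative mass spectrometry, measure homodimer turnover k_AA under matched conditions, and rank by k_AB. Check this untested correction by replacing EGFR's dimerization arm, which disrupts homodimers while sparing HER2 pairing, then remeasuring composition and rates.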